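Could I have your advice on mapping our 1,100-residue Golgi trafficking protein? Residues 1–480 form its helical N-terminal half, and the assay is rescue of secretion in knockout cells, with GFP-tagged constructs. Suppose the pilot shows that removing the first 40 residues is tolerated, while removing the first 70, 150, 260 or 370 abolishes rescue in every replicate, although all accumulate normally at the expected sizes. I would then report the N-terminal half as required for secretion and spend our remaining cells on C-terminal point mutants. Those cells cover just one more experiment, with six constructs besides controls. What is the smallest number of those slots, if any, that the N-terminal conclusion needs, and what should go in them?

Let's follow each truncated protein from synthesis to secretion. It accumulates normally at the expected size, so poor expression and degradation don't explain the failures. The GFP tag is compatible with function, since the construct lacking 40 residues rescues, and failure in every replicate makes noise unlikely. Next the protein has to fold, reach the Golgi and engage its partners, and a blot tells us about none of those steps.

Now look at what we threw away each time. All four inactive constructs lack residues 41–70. That doesn't establish that those residues, or any others in this half, do something secretion needs. Each of the four cuts also lands inside the helical region and leaves the rest of it attached. What does that remnant do? Without its neighbouring helices it might fold badly, stick to the wrong partners or block the C-terminal half, and our blot could look just the same.

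A missing essential element and a harmful remnant therefore both fit the pilot. Another partial deletion could leave us with the same ambiguity. Starting the protein at residue 481 removes the remnant and asks directly whether secretion can proceed without this half. Nothing we have predicts the answer, but a longer deletion could work where shorter ones failed.

We should give one slot to residues 481–1100 alone, tagged as before, and five to C-terminal mutants. Check its abundance, and count even modest rescue if it is clearly above the knockout. If it rescues, we report the half as dispensable for that level of secretion. If it accumulates but fails, a requirement is better supported, though misfolding remains possible.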